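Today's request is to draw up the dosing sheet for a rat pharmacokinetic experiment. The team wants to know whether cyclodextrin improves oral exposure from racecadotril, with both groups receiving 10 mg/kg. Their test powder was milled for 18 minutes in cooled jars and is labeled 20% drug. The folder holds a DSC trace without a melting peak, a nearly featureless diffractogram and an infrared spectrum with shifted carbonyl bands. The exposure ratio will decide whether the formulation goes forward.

The ratio depends on what each group really receives, and nothing in this folder measures that. Racecadotril melts at a fairly low temperature and can hydrolyze. Cooling the jars leaves local heat and shear at each impact, and partly degraded material can produce exactly these traces. If the powder were a third short, a true 1.5-fold gain in exposure would look like no gain at all.

A deficit that large is plausible, since lipoic acid can lose some 40% on milling with cyclodextrin. That is a thin basis for judging another drug, so I need this batch's own number.

1. I will extract several portions and quantify intact racecadotril by HPLC. An unmilled mixture will show whether my extraction gets everything out. The sheet waits for this result.
2. I will take loading as intact drug over powder mass, and recovery as loading over 0.20, accounting for moisture.
3. Should recovery be poor, I will extract for longer and get the jar and balls rinsed for assay, repeating the run if they have been washed. Drug left on the walls is a different problem from drug destroyed.
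4. I will set the powder dose at 10 mg/kg divided by loading. The label implies 50 mg/kg, but a loading of 0.18 would call for about 56 mg/kg.
5. If the loss is substantial, I will ask for new material. More powder means more cyclodextrin and any degradants, which could themselves affect absorption. If the team must mill, we will follow content and crystallinity over time at lower energy.
6. Otherwise, I will have spray-dried and freeze-dried replacements made and choose between them by recovery.
7. I will run dissolution on the chosen batch and check that solution plus residue matches the assayed amount.

Then I can calculate relative bioavailability as (test AUC ÷ measured test dose) divided by (reference AUC ÷ measured reference dose).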